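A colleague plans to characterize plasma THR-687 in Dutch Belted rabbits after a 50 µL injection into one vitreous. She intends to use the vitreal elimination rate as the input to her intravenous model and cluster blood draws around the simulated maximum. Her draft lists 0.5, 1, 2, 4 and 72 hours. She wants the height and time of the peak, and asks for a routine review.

The gap between 4 and 72 hours is where the peak belongs. Her simulation will suggest about two hours, but rabbit plasma THR-687 crests broadly half a day to a day after injection.

She should also simulate an intermediate compartment, using dA/dt = −k1·A for the vitreous and dB/dt = k1·A − k2·B for drug in transit. A begins at the full dose, B begins empty, and k2·B enters the central compartment. She can keep her vitreal rate as k1 and try a wide range of k2.

Since labs and compounds give differing results, a one-dose pilot should settle her schedule. It needs close spacing from the first hour through about three vitreal half-lives, including 8, 12, 18, 24 and 30 hours, and a tail to six half-lives.

If the direct curve matches the rise, peak and tail, she can keep it. If the peak comes clearly later, as expected, she should fit k2, recheck the shape and center the main study's draws on the measured maximum.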